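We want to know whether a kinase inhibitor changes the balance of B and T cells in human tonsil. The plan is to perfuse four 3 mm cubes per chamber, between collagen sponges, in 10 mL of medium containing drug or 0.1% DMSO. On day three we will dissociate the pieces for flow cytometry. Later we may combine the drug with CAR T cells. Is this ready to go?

Consider what your percentages assume: that cells stay where they started, although they are barely tethered and the fluid around them keeps moving. Wherever members of a population can drift away, a final census reflects who left as well as who survived.

Tonsil in sponges does release immune cells into the medium, probably because so little anchors them, and viability declines. You would be measuring the drug's effect on a remnant. If the inhibitor also alters adhesion or movement, one subset could leave faster and appear to have been selectively killed. The DMSO control would not separate those explanations.

Replace the sponges with 0.5% agarose, which improves both retention and viability. Embed the four cubes in 300 µL at 40 °C, let the gel set, and perfuse with alternating 3 mL strokes at 1 mL/min. Count cells in the medium as well as the tissue in both arms. Normalize subsets to fresh pieces from the same donor, since even embedded tonsil declines somewhat.

Keep that mount for the combination work. CAR T cells added to the medium reach embedded tissue in small numbers despite the gel's fine pores, and anti-CD19 cells measurably reduce B cells. Add them at 24 hours and harvest 48 hours later.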